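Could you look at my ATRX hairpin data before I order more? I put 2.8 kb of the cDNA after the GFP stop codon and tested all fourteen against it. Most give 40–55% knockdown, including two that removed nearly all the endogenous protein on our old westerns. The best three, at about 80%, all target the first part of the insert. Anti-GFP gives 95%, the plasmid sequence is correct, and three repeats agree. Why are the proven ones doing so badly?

My best bet is that the insert is too long. A 2.8 kb insert can make good hairpins look mediocre, and sites farther from GFP tend to look weaker, which fits your better scores near the start and the 95% with anti-GFP. The mechanism is uncertain, but the RNA may fold differently, or GFP may still be translated after a distant cut.

I would rebuild the reporter as separate 400 to 650 bp pieces, with sites near GFP and a non-targeting control for each. A similarly short synthetic array of targets, with a few dozen native bases on each side, is another option if checked for polyadenylation and splice signals. The quickest practical test is a short reporter carrying your two proven sites, where knockdown should rise to about 75% or more.

Some GFP messages may also lack the downstream sites altogether, which shorter pieces should help with too.

- ATRX cDNA is very A/T-rich, so it can supply a cryptic polyadenylation signal. Look for signal motifs just beyond the third good target, and run 3′ RACE on DNase-treated RNA from cells given the reporter alone. Sequence the short products, since oligo(dT) can also prime within A-rich stretches.
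- Cryptic splicing could remove the same sites. RT-PCR from GFP to the vector sequence beyond the insert would show a product shorter than the plasmid gives.

Don't order more yet, because you already have two proven hairpins and three promising ones, and the other nine haven't had a fair test. If you only need a few, skip the rebuild and compare those five by ATRX western.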